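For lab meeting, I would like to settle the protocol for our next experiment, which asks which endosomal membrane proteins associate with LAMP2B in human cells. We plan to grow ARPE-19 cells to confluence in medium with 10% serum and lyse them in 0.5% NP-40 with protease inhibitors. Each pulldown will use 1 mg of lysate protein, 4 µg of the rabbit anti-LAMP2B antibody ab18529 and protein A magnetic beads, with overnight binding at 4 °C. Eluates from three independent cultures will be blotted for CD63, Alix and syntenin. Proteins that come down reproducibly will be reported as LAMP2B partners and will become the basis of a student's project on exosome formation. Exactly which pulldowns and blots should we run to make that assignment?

The natural design is anti-LAMP2B beside rabbit IgG, so let's ask how that could mislead us. IgG accounts for proteins sticking to beads or antibodies in general, and three cultures account for chance. Neither tells us whether this particular antibody captures something besides LAMP2B. If it recognises another endosomal protein, CD63, Alix and syntenin could come down every time, with a clean IgG lane and a convincing LAMP2B band. We don't know that it does, but nothing in our plan excludes it.

Would peptide blocking settle that? It wouldn't, because the peptide would also block cross-reactive binding at the same antibody site. We need the same antibody in lysate lacking its target. A complete LAMP2 knockout would leave capture of LAMP2A or LAMP2C unresolved, so we should disrupt the B-specific exon.

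We could also be recovering shared membrane patches, since CD63 assemblies can survive mild detergent. That limits us to claiming association in this lysate. Alix and syntenin are cytosolic adaptors in any case, so we shouldn't call them membrane proteins.

So let's run three pulldowns for each of three independent cultures: ab18529 on parental lysate, rabbit IgG on parental lysate, and ab18529 on LAMP2B-knockout lysate. Each gets 1 mg of cleared lysate, 4 µg of antibody and identical binding and washes. We'll blot inputs and eluates for LAMP2B, total LAMP2 with an independent luminal-domain antibody, CD63, Alix and syntenin. CD63 should run non-reduced, with detection reagents that avoid the pulldown IgG.

Our first precaution is to confirm that the knockout loses LAMP2B while retaining LAMP2A. Our second is to check that each candidate remains comparably abundant in knockout inputs, since reduced expression could mimic lost association.

We'll report a partner only if it is enriched over IgG and falls to background in the knockout in all three cultures. Anything persisting in the knockout cannot be assigned to LAMP2B. I expect us to recover LAMP2B, but can't predict which candidates will pass. I'm confident that the knockout is worth the delay before we build a student's project on this.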